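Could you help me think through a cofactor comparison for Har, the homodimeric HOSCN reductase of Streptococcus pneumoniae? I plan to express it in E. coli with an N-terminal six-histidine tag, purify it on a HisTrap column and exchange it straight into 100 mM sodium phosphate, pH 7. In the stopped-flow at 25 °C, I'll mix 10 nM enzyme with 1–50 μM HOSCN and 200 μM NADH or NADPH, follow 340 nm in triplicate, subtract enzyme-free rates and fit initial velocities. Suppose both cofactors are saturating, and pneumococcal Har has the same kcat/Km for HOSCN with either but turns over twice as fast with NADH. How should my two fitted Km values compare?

With the cofactor saturating, each curve follows the Michaelis–Menten equation in HOSCN, and Km equals kcat divided by kcat/Km. If kcat/Km stays the same while kcat doubles, Km must double too.

That makes sense for a flavoprotein reductase working in two half-reactions. At low HOSCN, the rate depends on how quickly reduced enzyme captures HOSCN, which need not depend on which cofactor reduced it. At high HOSCN, a cofactor-dependent step limits turnover. NADH raises that ceiling, so more HOSCN is needed to get halfway to it.

One thing to consider is that recombinant Har might not be fully loaded with FAD, since you add none during purification. Enzyme lacking flavin would simply be inactive, however, lowering both apparent kcat values by the same factor when you use the same preparation. Km does not depend on the amount of active enzyme here, because 10 nM is far below even your lowest HOSCN concentration. The comparison is therefore unaffected, and your enzyme-free subtraction accounts for any direct oxidation of either cofactor.

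The two curves should share an initial slope and then separate, with NADH heading for a plateau twice as high. Your fitted Km for HOSCN should be about twice as large with NADH as with NADPH.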